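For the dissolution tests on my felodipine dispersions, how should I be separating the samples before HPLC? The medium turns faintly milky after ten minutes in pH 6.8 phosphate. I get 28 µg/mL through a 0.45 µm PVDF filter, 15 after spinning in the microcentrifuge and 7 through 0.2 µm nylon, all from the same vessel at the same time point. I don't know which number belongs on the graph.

Plot none of them as dissolved drug yet. The milkiness is probably drug-rich nanodroplets, which form above felodipine's amorphous solubility, roughly 10 µg/mL without surfactant. Your 28 and 15 likely include droplets, while nylon adsorption may lower the 7.

1. Ultracentrifuge immediately at 37 °C, around 100,000 g for 15 to 20 minutes.
2. Dilute the clear supernatant 1:1 with acetonitrile in amber vials, and plot that result as dissolved drug.
3. Without an ultracentrifuge, use 0.1 µm hydrophilic PTFE or PVDF, checking the filtrate for droplets by light scattering. Filter a 5 µg/mL standard freshly spiked into medium to find the discard volume giving 95% recovery.

Keep the 0.45 µm results as a second curve labelled dissolved plus colloidal, since droplets can replenish absorbed drug.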